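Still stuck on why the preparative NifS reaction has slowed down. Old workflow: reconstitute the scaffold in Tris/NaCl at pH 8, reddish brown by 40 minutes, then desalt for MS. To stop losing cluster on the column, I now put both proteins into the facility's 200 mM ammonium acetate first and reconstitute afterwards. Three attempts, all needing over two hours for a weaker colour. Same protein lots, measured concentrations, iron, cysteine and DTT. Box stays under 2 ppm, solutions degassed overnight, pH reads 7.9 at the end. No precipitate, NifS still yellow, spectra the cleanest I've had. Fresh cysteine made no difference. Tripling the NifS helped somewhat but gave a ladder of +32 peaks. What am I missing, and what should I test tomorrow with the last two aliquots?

My best bet is the ammonium acetate. It inhibits IscS-driven cluster assembly, and the related NifS may well behave similarly, though that needs checking. Yellow enzyme and clean spectra don't demonstrate activity. The +32 ladder fits extra NifS loading the scaffold with sulfur adducts, so return to the original dose and try ammonium formate, which generally supports assembly better, though less well than Tris/NaCl.

Less likely are zinc contamination from the facility's stock, which blocks the cluster site, and partial NifS inactivation during exchange. Look for about +63 Da in your existing scaffold spectra, and compare NifS sulfide production in acetate and Tris/NaCl.

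Tomorrow, split one aliquot and exchange it into degassed buffers for small reactions: Tris/NaCl, 200 mM ammonium formate at pH 8.0, facility ammonium acetate, the same plus your usual NaCl, and fresh MS-grade ammonium acetate. Check the starting pH, since degassing strips ammonia, follow absorbance near 456 nm for an hour, and compare initial slopes. Rescue by formate and Tris/NaCl alone points to acetate, by added NaCl to salt, and by fresh acetate to the stock. If all are slow, suspect the exchanged proteins and use unexchanged NifS.

If formate works, use the last aliquot in it and skip the final column. Otherwise, assemble in Tris/NaCl, keep the protein concentrated, and exchange through an anaerobic spin column immediately before spraying, which often loses less cluster than a slow column. Acetate is fine for that final measurement.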